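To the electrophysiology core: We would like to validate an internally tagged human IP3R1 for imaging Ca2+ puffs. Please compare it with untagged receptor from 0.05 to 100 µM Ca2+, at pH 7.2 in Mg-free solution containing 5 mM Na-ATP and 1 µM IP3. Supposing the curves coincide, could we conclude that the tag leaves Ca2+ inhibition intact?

You would be inferring equivalence in cells from an assay flooded with one regulator. Differences that matter at ordinary levels of a regulator can vanish when it saturates.

Your free ATP would far exceed both its cytosolic level and its EC50 of about 150 µM. Certain IP3R1 mutants with impaired inhibition look wholly normal under those conditions, even with more IP3. We don't know whether a tag's effect would be hidden too, but you could approve a construct that distorts your puffs. Coinciding curves would support equivalence only at saturating ATP.

We suggest comparing the receptors first at 100 µM Na-ATP, with 5 mM as a second series and free Ca2+ buffered and measured in both. Lower ATP shifts inhibition rightward, so we would include 30, 100 and 300 µM Ca2+. Accept the tag only if the falling limbs also agree there.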